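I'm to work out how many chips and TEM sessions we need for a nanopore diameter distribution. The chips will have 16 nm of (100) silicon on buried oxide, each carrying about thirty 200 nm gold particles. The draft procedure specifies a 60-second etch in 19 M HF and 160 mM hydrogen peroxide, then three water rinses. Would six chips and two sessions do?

All six would share one setting of the driving reagent, with nothing milder for comparison. Quality often peaks at moderate drive, and replicating beyond the peak only repeats the defect. I remember that fly salivary glands carrying a heat-inducible replication trigger start copying their DNA less synchronously after 37 °C than after 35 °C, probably because they recover unevenly from the harsher shock.

My heat shock is the peroxide. This bath easily meets the bulk rule that HF-rich mixtures drill straight, but in such thin silicon, around 150 mM sends large gold particles sideways. Probably the oxide blocks the way down while spare oxidant keeps them cutting. I'd spend both sessions on slits under 10 nm wide and up to micrometers long, with no diameter to report.

One test chip therefore goes ahead of any booking. I'll use fresh water, 49% HF and 30% peroxide at 160:320:1, giving about 20 mM peroxide, with full HF precautions. I'll survey SEM fields several micrometers wide, halve the peroxide at fixed HF if slits appear, and book the TEM once the oxide undercuts are circular.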